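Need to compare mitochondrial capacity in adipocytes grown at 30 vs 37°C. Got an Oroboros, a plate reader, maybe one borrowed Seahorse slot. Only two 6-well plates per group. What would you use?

I'd use the Oroboros, since it gives a full capacity profile from each well and copes with buoyant adipocytes.

1. Gently detach one well per 2 mL chamber, pooling two if flux is low, and save an aliquot for DNA and citrate synthase.
2. Run both groups side by side in MiR05 at 30°C and, with fresh wells, at 37°C, permeabilizing with digitonin titrated on a spare well. Compare within each temperature, since 37°C can mask a higher maximum in intact cool-adapted adipocytes, and possibly in permeabilized ones.
3. Add pyruvate/malate (5/2 mM), ADP (2.5 mM), cytochrome c (10 µM, to check membrane integrity), succinate (10 mM), FCCP (0.5 µM steps to maximum), then rotenone/antimycin (0.5/2.5 µM).
4. Measure DNA and citrate synthase on the plate reader to separate capacity per cell from mitochondrial content.

Differentiate the two plates independently if possible. The Seahorse is better if detachment ruptures the cells, but means differentiating them in its own plate. With one slot, run both groups at 30°C.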